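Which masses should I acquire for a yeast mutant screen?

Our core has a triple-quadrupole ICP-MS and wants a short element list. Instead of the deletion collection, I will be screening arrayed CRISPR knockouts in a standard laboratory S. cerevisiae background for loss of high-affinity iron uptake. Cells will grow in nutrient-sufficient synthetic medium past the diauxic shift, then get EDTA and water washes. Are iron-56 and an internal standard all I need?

In cells grown like yours, losing high-affinity uptake can increase molybdenum with no significant shift in iron, copper, cobalt, manganese or zinc. Expect roughly 1.2 to 2 times normal Mo without FET3 or FTR1, and at least double without CTR1. An iron-only acquisition would miss that signal on any instrument.

Run quadruplicate cultures with 0.52 μM Mo added. Give them four washes in 1 μM EDTA (around pH 8) and four in deionized water. Normalize for biomass and plate, then flag increased Mo, decreased Fe or decreased Cu versus the library median at an FDR of 0.05. There is no head-to-head evidence that this beats other screens, and normal Mo doesn't exclude a gene.

Mitochondrial dysfunction is the main competing explanation for a Mo hit. Sort candidates using the combined picture from an iron chelator, an iron-regulon reporter, iron or copper rescue, and glycerol plates with and without supplements. For known mitochondrial or vacuolar ATPase mutants, assay uptake directly.

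Tell the core to acquire Mo, Fe and Cu.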